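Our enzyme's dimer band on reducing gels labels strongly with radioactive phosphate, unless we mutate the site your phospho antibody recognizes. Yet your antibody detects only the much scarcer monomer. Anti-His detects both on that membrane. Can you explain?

The likeliest explanation is that the dimer is phosphorylated at that site, but the antibody can't recognize it there. A dimer that survives SDS and reduction may have a nondisulfide crosslink or a very stable interface, and either could hide one epitope on the blot while leaving others exposed. Radioactivity is detected regardless of access, and your anti-His result shows that the dimer transferred.

There are two other possibilities. The dimer may carry a second modification beside the site, such as another phosphate, that spoils the epitope. Or its label may sit on a different residue whose phosphorylation depends on the site you mutated, which is especially plausible if the enzyme autophosphorylates. Also check by anti-His that the mutant still forms the dimer, since losing the band would itself remove the label.

The quickest test is to dissociate the dimer and probe the released monomer. Incubate aliquots in 2× SDS loading buffer (4% SDS, 200 mM DTT) and run them beside your usual preparation. Conditions need working out for each protein, so try 5, 15, 30 and 60 minutes at 95°C, or longer and cooler if it fragments or aggregates. Choose the mildest treatment that moves nearly all the anti-His signal into the monomer, since dimer disappearance alone could be protein loss. If the monomer's phospho signal rises accordingly, that supports masking.

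Alternatively, use SDS sample buffer containing fresh 8 M urea and 100 mM DTT for 30 minutes at 37°C. Don't boil this one, because hot urea carbamylates proteins. You can also treat a duplicate PVDF membrane with 6 M guanidine hydrochloride for 30 minutes, then wash, block and probe. Include mutant and lambda phosphatase controls to show that any new signal is specific.

If none of these helps, a covalent link or neighboring modification is still possible, as is masking if the dimer stayed intact. Cut both bands from a nonradioactive gel and submit them separately for phosphopeptide mapping by mass spectrometry. Ask about nearby modifications and crosslinked peptides, which routine searches can miss, and consider a second protease if trypsin covers the site poorly.

Meanwhile, don't use this antibody to compare the two forms or estimate overall phosphorylation, as it may be missing most of it. Use each band's radioactivity divided by its anti-His signal, measured within the linear range, to compare phosphate incorporation.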